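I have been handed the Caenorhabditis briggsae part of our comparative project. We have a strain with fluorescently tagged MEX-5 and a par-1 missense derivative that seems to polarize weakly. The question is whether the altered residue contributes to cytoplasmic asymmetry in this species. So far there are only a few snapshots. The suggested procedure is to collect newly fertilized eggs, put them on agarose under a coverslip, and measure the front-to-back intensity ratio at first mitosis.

What bothers me is that these eggs would build their polarity while flattened. In C. elegans, wild type mostly copes with that, whereas a weak par-1 mutant can turn variable. If the same holds here, treating my strains alike will not protect the comparison. I want polarization to happen in the uterus, so eligibility must depend on stage when the pressure starts.

1. I will watch some wild-type zygotes first to learn what pronuclear migration looks like in this species.
2. With the microscope set and a 2% agarose pad made, I will open adults in M9 and mount without pause, noting coverslip time and how soon I stage them.
3. Using only transmitted light, I will require that the maternal pronucleus was already heading toward the paternal one at mounting. Older zygotes are fine up to nuclear envelope breakdown. Two visible pronuclei prove too little. For either strain, a slide holding only young or questionable embryos means another dissection, however tempting it is to wait.
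4. I will photograph the midplane at breakdown, plus pronuclear meeting if I catch it. A faint gradient may fade through mitosis, so I won't combine them.
5. I will average over a wide axial stripe, normalize position to egg length, and calculate (A − B)/(P − B). A and P are my fixed anterior and posterior window means, and B comes from untagged C. briggsae embryos.
6. For a reference near one, I will deplete PAR-1 by injected RNAi, since feeding works poorly in this species.
7. I will plot ratios against mounting stage. Any shift or extra scatter in the youngest admitted mutants means a later cutoff for both strains, checked on a new batch.

I am borrowing a practical observation from one C. elegans mutant, with no known magnitude or mechanism. Before claiming it applies here, I should deliberately mount a separate group early and compare its mean and spread with the late group at breakdown.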